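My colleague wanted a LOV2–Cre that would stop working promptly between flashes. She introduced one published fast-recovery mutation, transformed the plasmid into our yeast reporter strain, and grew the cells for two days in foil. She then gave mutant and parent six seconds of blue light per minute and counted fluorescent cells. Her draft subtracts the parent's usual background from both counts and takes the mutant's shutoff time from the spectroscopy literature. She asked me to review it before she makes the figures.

The essential step is to run an unlit culture of the mutant itself, expecting it to be leakier than the parent. Mutations that alter recovery, whether faster or slower, often compromise the switch. Excision cannot be undone, so two days in foil could have produced many of the cells she credits to light. This expectation rests on little evidence, and other groups' findings vary, so she should test it as follows.

1. She should make several candidates and grow each next to the parent, with and without illumination, for identical times. Leaky and unresponsive ones go no further.

2. She should hold the temperature constant, since it can change induction severalfold, and measure the conversion ceiling, which plasmid loss can keep well below 100%. Each dark fraction belongs in the figure alongside induction, (light − dark)/(ceiling − dark).

3. She should try periods of 10 and 60 seconds with the light on for 10–50% of each. A faster switch falls behind across long gaps but catches up across short ones, whereas a weakened enzyme stays behind. Her single schedule cannot separate these.

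4. She should replace the literature shutoff time with a fit, because a tenfold change in isolated LOV2 may shrink to about twofold in a fusion. The active fraction follows dp/dt = kon(1 − p) − koff·p, where kon scales with intensity and is near one per second in bright light. With DNA sites saturated, R equals R0 times the binomial probability that at least x of four subunits are active. Induction is then 1 − exp(−∫R dt). Each variant needs its own koff and R0. This model contains no leak, so it suits only tight variants.

5. She should refit with x from one to four and confirm that the parent deactivates in tens of seconds. Absolute rates depend strongly on x, so she should report mutant-to-parent ratios.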